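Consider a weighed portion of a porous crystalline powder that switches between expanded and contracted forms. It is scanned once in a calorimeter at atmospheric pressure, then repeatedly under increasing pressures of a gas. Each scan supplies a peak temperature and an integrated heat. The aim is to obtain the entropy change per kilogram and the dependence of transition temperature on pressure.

A quick analysis would join measurements of different materials and credit heat to crystals that produced none. Gas entering the pores can, within hours and far below reported amorphization thresholds, lastingly displace the transition by tens of kelvin and inactivate much of the sample.

Divide the exposed mass m into a dense polymorph, framework that no longer or never transformed, and an active remainder. Their mass fractions sum to one, so

f = 1 − w(dense) − w(untransformed).

Only the remainder contributes heat Q at temperature T. Thus Q/T = f m ΔS(active), giving

ΔS(active) = Q/(f m T) = ΔS(total)/f.

Exposure can change Q, T and f, so remeasure all three on recovered powder, using a broad ambient scan and quantitative diffraction on either side of the peak. Report both entropies. Uncounted inactive material inflates f, making ΔS(active) a lower bound, and the correction need not restore the fresh value.

Use the new scan as the ambient reference, but fit dT/dp only under pressure, since venting probably changes the loading. Evidence beyond ZIF-4 in nitrogen is lacking, so test other systems by lengthening exposures until results plateau.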